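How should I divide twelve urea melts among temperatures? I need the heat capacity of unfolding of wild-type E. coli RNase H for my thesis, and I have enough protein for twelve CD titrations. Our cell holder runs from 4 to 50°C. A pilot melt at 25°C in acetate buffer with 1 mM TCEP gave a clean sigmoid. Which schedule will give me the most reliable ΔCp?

Most people would run four melts each at 4, 25 and 50°C, since ΔCp comes from curvature. But three temperatures always fit three parameters, so you could never see the model fail. For your protein it does fail: apparent two-state ΔG levels off below 15°C, even with TCEP and overnight equilibration. That schedule could leave ΔCp roughly a quarter too low.

Run duplicates at 15, 25, 35, 42 and 50°C, provided native baselines and solubility hold. Spend the last pair at 5°C purely as a test, and equilibrate cold samples at least overnight.

Using kelvin, fit the five warmer temperatures to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where Ts is the temperature of maximum stability and ΔHs is the unfolding enthalpy there. Extrapolate to 5°C. If your test pair lies above the prediction by more than replicate and prediction uncertainty, report it but leave it out of the fit.

Don't borrow a schedule from the cysteine-free variant. The plateau depends on one cysteine, although its mechanism is unknown.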